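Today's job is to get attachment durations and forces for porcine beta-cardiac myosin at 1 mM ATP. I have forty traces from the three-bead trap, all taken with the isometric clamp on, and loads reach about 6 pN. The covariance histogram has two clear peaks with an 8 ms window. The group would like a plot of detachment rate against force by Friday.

Clear peaks do not guarantee that every apparent release is real. Under the clamp, covariance can flick up to the unbound peak while the head remains bound. That would chop up my long, loaded events and flatten the plot.

So my first pass after detection will close any gap that is both below 16 ms, double my window, and free of any return to baseline in the steered bead's force. A quick gap where force relaxes stays open. I will review nearly unloaded cases by eye, then apply the 16 ms dead time and measure what remains.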